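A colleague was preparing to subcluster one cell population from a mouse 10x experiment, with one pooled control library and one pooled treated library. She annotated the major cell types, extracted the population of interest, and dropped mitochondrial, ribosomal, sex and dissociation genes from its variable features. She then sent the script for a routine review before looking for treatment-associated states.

Her list misses Cmss1 and Cdk8, which can rise throughout one library and create subclusters resembling treatment effects. She should drop both from the variable features before PCA, alongside Gm42418 and Malat1, keeping their counts. To find others, she should compare libraries within every major cell type and flag genes changing over twofold in the same direction everywhere. Unrelated hits should go, while coherent programs should stay. Support for the named genes is observational, so she should cluster both ways. Firmly separating treatment from batch requires replicate libraries.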